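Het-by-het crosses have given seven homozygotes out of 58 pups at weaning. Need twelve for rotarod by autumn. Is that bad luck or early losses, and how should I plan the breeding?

Early losses are more likely. You expected 14 or 15, and seven or fewer would happen by chance only about 1% of the time. Plan on your observed 12%.

1. Breed for about 130 pups. A hundred gives twelve homozygotes on average, but leaves you short nearly half the time, whereas 130 gives roughly an 85% chance. That is about 20 litters, or ten females in five trios producing two each.

2. Start now. Allow three weeks for gestation and eight to reach testing age, plus four to six for second litters. Test in batches with sex-matched wild-type littermates. Any of your seven that can be tested at the same age reduce the total.

3. Find the losses. Count pups at birth and daily, and genotype carcasses. A quarter homozygous at birth means postnatal deaths, while a deficit already present suggests embryonic or immediate newborn loss. Retype a few hets with known controls to exclude miscalls.

4. Support the runts with wet mash or gel on the floor and weaning at 28 days, as your protocol permits.

If homozygous males are healthy and fertile, crossing them to hets roughly doubles the yield, but gives no wild-type littermates. When you report the rotarod results, mention the shortfall, since survivors may be the mildest cases.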